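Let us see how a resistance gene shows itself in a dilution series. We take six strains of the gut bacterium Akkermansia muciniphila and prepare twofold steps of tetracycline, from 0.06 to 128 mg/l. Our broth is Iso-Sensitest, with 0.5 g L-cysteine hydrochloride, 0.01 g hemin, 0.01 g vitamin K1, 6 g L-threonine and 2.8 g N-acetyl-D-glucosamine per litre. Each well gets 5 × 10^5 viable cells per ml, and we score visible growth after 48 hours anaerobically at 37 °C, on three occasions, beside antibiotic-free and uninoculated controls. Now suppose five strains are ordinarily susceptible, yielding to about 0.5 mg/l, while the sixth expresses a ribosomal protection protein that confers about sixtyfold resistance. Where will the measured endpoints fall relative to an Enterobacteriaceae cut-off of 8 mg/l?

We expect the five susceptible strains to stop growing at about 0.5 mg/l. For the sixth, sixty times 0.5 gives 30 mg/l, so we should see growth through 16 mg/l and the first clear well at about 32 mg/l. The two groups then fall on opposite sides of the cut-off.

We might wonder whether our supplements could move these endpoints, since tetracycline binds metal ions and its activity depends on pH. To misclassify the susceptible strains, they would have to weaken the drug more than sixteenfold. To bring the resistant strain down to 8 mg/l, they would have to strengthen it about fourfold.

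Nothing we have added is likely to do either. Hemin supplies only about 15 µM iron, held within a porphyrin ring, and vitamin K1 is present in a similarly small amount. Threonine and N-acetylglucosamine are nutrients with no appreciable ability to inactivate tetracycline, while roughly 3 mM cysteine hydrochloride should shift the pH of a buffered broth only modestly. All six strains also share the medium, so any small change in available drug would move their endpoints together and preserve the gap.

Our first expectation therefore holds. Allowing for the usual variation of one twofold step, we should read about 0.25 to 1 mg/l for five strains, well below the cut-off, and 16 to 64 mg/l for the sixth, which we score as resistant.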